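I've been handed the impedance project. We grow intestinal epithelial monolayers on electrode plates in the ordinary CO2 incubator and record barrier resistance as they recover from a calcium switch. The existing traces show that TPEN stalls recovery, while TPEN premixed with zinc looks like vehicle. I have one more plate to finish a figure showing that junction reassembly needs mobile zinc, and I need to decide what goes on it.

Repeating those arms won't identify the metal. In air, TPEN can strip even tightly bound Cu(I), because oxygen traps the captured copper as Cu(II). Zinc leaves TPEN slowly, so premixing blocks copper capture too. I would get that rescue whichever metal the junctions need.

My plate therefore needs vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I), all recorded together. PSP-2 enters cells and binds Cu(I) selectively. Our bathocuproine disulfonate stays outside, so it won't do. Zinc-loaded TPEN gets wells only if some are left.

First I'll pilot doses for viability, including the loaded complex, since dying cells also lose resistance. I'll grow sister cultures for ICP-MS to see which metals actually fall.

If PSP-2 stalls recovery and its loaded form doesn't, copper is implicated and I can't credit zinc. If only TPEN works although PSP-2 lowered copper, zinc is more plausible, but manganese and iron remain candidates, so I'd follow with zinc imaging. If a loaded chelator stalls recovery, I'll suspect something other than metal removal.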